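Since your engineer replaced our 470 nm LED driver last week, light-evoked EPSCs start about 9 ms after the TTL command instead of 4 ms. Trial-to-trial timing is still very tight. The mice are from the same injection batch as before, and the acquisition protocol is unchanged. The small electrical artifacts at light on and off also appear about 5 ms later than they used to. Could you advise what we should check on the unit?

The new driver is most likely adding a fixed 5 ms delay. Both artifacts moved along with the EPSC, which points to the whole pulse arriving late.

1. Record the TTL at the driver input alongside a photodiode under the objective. Light should normally follow within a fraction of a millisecond. If the TTL itself is late, check the digitizer and any intervening pulse generator.
2. Look for a trigger delay or input debounce setting, and set it to zero.
3. Check the operating mode. A triggered or programmed pulse mode can add processing time, so select direct TTL gating.
4. Try the analog modulation input, if there is one, within its rated voltage. This may bypass the delay.

If the lag persists, send the engineer the traces, model and firmware version, and request a reconfiguration or replacement. Meanwhile, you can keep recording and measure latency from the photodiode signal. Last week's latencies can be corrected by subtracting the measured delay, once you have confirmed that it is constant.

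Before pooling amplitudes, also compare pulse width and power at the sample with your earlier values, since the same setting on a new driver may deliver a different current. After the fix, EPSC onset should return to about 4 ms.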